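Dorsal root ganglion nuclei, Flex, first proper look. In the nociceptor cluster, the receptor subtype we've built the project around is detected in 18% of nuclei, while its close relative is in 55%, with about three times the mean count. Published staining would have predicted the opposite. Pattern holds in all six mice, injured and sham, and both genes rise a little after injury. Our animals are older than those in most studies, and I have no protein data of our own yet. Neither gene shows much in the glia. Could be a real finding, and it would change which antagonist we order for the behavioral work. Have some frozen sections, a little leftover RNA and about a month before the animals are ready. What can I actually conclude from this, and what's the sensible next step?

You can conclude that both transcripts are detected in nociceptors, but not which is more abundant. Flex sums about three probe pairs per gene, and often only one or two contribute much, so probes alone could give a threefold gap in every mouse. Nuclear RNA also needn't track protein. The injury increases are more trustworthy because each gene is compared with itself, but test them per mouse.

This week, get per-probe means from raw_probe_bc_matrix.h5, pooling called nuclei across mice. Drop probes below 0.2 of their gene's best (also try 0.1 and 0.3), average the rest and see whether the gap survives. This is only a rough check, so compare with public DRG nuclei data generated without probes. Then run RNAscope for both plus a nociceptor marker on your sections, ideally including a young mouse to test age. Standard-curve qPCR on the leftover RNA is a useful cross-check, though it averages across cell types.

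Keep the original antagonist for now. If the reversal holds, or remains unresolved at ordering time, test both.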